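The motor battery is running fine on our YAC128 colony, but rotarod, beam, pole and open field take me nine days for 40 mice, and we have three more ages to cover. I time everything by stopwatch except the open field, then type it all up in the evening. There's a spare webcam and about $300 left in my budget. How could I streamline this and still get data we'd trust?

I'd film the beam and pole, enter everything else directly into a spreadsheet, and overlap the training days. Five or six days per age is realistic. Keep the apparatus, trial numbers and rotarod settings unchanged so the ages remain comparable.

1. Eliminate the evening typing first. Prefill a sheet with mouse IDs in running order, one row per trial, with range checks and no genotypes. Include body weight, since YAC128 mice run heavy and that affects performance.

2. Spend about $150 on a rigid camera mount, a diffuse light, a backup drive and a mirror to show the far feet on the beam. Check that slips are visible on the webcam. If they blur, use a phone at 60 frames per second.

3. Record one video per cage, showing an ID card before each mouse. Score in BORIS, which is free and exports keypresses as times and counts. Automated pose tracking probably won't repay the setup for three ages.

4. Fill every rotarod lane and run other groups during the rest intervals. With five lanes, three five-minute trials for 40 mice take about three hours including cleaning. Use the fall sensors if it has them, or film all lanes together.

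5. Try open field on day one, rotarod on the mornings of days two to four, beam and pole training on those afternoons after at least an hour's rest, and their tests on day five. Rotate through cagemates so one rests while another runs.

Before switching, score about 20 trials by both stopwatch and video. Look for a consistent offset, and have a colleague rescore them blind. Pilot the schedule on spare mice, and add a sixth day if afternoon performance sags. Record the change, since it could affect comparisons with your first age.

If it's still too much, drop the pole at the intermediate ages, because it overlaps most with the beam.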